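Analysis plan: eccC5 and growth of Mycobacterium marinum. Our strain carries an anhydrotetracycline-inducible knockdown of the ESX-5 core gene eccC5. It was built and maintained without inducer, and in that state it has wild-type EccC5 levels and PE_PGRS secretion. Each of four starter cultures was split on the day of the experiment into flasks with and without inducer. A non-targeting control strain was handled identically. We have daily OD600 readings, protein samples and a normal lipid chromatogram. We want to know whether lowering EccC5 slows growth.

The analysis will be an ordinary paired comparison. ESX-5 phenotypes need extra care when a strain was isolated without a working core gene, because surviving that loss selects for a leaky outer membrane. Such stocks need ampicillin testing alongside their parent and complemented strain, even if their lipids look normal. Here ESX-5 worked throughout construction and storage, so that selection never operated. Each pair of flasks also shares one starter culture and hence one background. No barrier test is needed.

1. Subtract the medium blank from every reading, correct for any dilution, and plot the natural logarithm of OD600 against time for each flask.
2. Confirm by immunoblot, with a loading control, that EccC5 falls after induction. Use the blots to choose a time window that begins after depletion and ends before the uninduced cultures leave exponential growth.
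3. Fit a straight line to each flask's readings within that window. Its slope is the growth rate. Inspect the residuals for curvature.
4. For each starter culture, subtract the uninduced rate from the induced rate. Report the mean of the four differences with its 95% confidence interval, which is the mean ± 3.18 × s/√4, where s is their standard deviation. The starter culture is the unit of replication.
5. Repeat the calculation for the non-targeting strain to estimate the effect of induction alone. Compare the two sets of differences with Welch's t-test.
6. Show all growth curves beside the depletion blots.

If induction slows the knockdown strain more than the control, we will conclude that the knockdown impairs growth in this medium, with the usual caveat that any co-transcribed genes may also be repressed. If it does not, we will report the interval and the amount of protein remaining, since partial depletion may leave enough for growth.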